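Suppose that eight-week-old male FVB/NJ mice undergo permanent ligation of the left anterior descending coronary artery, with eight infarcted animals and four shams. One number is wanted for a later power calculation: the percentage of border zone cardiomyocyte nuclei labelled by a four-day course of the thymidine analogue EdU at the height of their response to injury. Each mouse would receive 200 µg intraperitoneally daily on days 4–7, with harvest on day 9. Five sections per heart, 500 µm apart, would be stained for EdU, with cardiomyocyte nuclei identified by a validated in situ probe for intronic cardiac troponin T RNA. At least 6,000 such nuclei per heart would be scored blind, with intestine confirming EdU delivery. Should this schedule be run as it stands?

The required quantity is the labelled percentage during a four-day course at the height of the response, so both the counting and the timing must be right.

Dividing fibroblasts and leukocytes could be mistaken for cardiomyocytes, but the validated intronic probe identifies the nucleus itself. Intestine confirms delivery. Daily injections miss some S phases, and EdU also marks polyploidisation, but neither matters for a number defined as nuclei labelled by such a course. At an illustrative 0.5%, 6,000 nuclei yield 30 positives per heart, a counting error near 18%, which is workable across eight hearts.

That leaves timing. If the response peaks on days 4–7, infarcted hearts should show labelling clearly above shams. If it is only beginning then and peaks in the second week, they should also show labelling clearly above shams. One window cannot distinguish these outcomes. Harvesting on day 9 does not extend it, because injected EdU is cleared within hours.

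Nothing stated locates the peak. Days 4–7 fit the burst of proliferation among non-myocytes, but cardiomyocyte DNA synthesis need not follow that clock. Much of it accompanies hypertrophy under wall stress, which continues as the ventricle remodels over subsequent weeks. A later maximum is therefore a real, though unmeasured, possibility. The consequence would be substantial: where counting noise dominates, halving the baseline rate roughly doubles the calculated sample size for a given fold change, and the later study would also inherit the wrong window.

The schedule should therefore not be run as it stands. Use the same dosing and scoring in three cohorts, labelled on days 4–7, 8–11 and 12–15, each with its own shams and harvested two days after the last injection. Take the percentage and its variance from the highest cohort, describing it as the highest of the windows tested.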